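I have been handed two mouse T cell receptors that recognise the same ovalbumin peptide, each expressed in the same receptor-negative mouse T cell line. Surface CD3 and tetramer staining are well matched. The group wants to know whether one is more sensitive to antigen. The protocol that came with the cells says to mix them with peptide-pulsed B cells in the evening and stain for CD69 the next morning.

Above all, I need to stop the cocultures at about 4 hours. CD69 builds towards a plateau, so by morning a receptor that needs roughly tenfold more peptide early on could have caught up. I'll titrate the peptide, harvest both lines together, and divide the dose the weaker line needs by the dose the stronger needs for equal CD69. Four hours rests on limited evidence and may not suit mouse cells, so I'll pilot 2, 4, 6 and 20 hours, choosing a time when the stronger line is above background and still climbing.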